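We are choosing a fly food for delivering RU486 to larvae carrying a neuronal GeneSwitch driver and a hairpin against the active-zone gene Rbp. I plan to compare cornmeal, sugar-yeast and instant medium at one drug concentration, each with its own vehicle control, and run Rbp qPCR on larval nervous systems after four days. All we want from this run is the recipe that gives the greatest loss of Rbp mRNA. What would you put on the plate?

Rbp and two stable references are enough. Rbp RNAi does lower unc-13, cac and Rim mRNA in larval motor neurons, which matters when someone attributes a phenotype to Rbp alone. You are only ranking knockdown efficiency, and partner levels would not change that ranking. Check that αTub84B and EF1α are steady across foods and drug treatment, then calculate efficiency-corrected Rbp expression relative to each recipe's vehicle control, using stage-matched larvae from several independent vials. Choose the food that leaves the smallest fraction of Rbp mRNA.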